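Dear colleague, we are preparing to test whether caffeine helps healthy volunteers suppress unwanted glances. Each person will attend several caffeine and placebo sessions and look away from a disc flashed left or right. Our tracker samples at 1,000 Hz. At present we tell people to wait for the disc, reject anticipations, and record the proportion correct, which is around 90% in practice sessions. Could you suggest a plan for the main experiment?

The most valuable change is to stop making people wait. Caffeine might alter response speed, attention to the rule or capture by the disc, and one proportion merges all three.

1. Tell volunteers to move when fixation disappears. Present the disc 0–350 ms later, unpredictably, with a deadline 450 ms after the go signal. Keep anticipations, because they establish chance.
2. Subtract disc onset from saccade onset. Tune the task until these times cover 0–300 ms, densely at 70–170 ms, and go longer if accuracy has not flattened.
3. Train until performance is steady, counterbalance sessions, and obtain several thousand trials per person under each treatment.
4. Fit accuracy against that interval, allowing a dip near 100 ms. Make the rising 75% crossing your primary endpoint. Score capture from the shortfall below 50%, and lapses solely from each treatment's plateau.
5. Bootstrap the treatment differences and see whether volunteers agree.

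This pattern has not been uniform across labs, so use placebo pilots to confirm that you can resolve the baseline, dip and plateau.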